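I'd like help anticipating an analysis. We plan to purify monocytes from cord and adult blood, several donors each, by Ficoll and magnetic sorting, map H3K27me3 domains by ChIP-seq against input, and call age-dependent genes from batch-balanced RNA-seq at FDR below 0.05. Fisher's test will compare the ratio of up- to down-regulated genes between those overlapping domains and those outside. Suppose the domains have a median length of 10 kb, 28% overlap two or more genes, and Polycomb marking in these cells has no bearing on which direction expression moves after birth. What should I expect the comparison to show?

A monocyte in this study leaves the circulation, waits in anticoagulant, spins through Ficoll and spends further time being washed, labelled and sorted. Within minutes it can induce immediate early genes, and over hours its inflammatory transcripts can drift. Its H3K27me3 domains turn over much more slowly, so the map should still represent the circulating cell. If cord blood routinely waited longer, handling responses could pass as age effects despite balanced sequencing batches. To alter this comparison, however, they would have to make up a sizeable share of the called genes and skew direction differently inside and outside domains. With comparable processing times, that is unlikely.

Inside the nucleus, neighbouring genes can share enhancers and move together, whereas Fisher's test counts each as independent. This does not systematically favour either direction, but it can make P values too small. The variance is inflated by roughly one plus the correlation in direction multiplied by the average number of counted companions per gene. Here 72% of domains overlap at most one gene, and with a median length of 10 kb, most of the rest probably overlap two or three. A companion also counts only if it is itself differentially expressed.

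As a rough illustration, 0.2 to 0.5 counted companions per gene and a correlation of 0.3 to 0.5 would inflate variance by about 6 to 25%. With similarly modest clustering outside domains, a nominal 5% false-positive rate would become roughly 6 to 8%, partly offset by the conservatism of Fisher's test. Serious inflation would require large, coordinated gene clusters to dominate the list, which these figures do not suggest.

The expected result is therefore a similar ratio of up- to down-regulated genes in both sets, an odds ratio near one and a non-significant test. The shared ratio need not itself be one to one. Clustering might tip a borderline P value, but it is unlikely to create a strong association.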